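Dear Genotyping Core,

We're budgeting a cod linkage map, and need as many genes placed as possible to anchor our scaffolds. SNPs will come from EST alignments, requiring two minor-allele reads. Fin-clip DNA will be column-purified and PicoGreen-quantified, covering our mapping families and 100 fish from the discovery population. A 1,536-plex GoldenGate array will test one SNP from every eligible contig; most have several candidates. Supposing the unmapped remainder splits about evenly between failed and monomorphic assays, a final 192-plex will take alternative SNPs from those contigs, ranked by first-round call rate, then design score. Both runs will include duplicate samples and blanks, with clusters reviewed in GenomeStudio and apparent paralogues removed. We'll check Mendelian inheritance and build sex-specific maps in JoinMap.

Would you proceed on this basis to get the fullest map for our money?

A gene reaches your map only if its EST variant is real, the assay works on genomic DNA, and a mapping parent is heterozygous. Purified, quantified DNA makes sample quality an unlikely source of major loss, while cluster review and inheritance checks should catch most misleading genotypes. Testing one SNP per contig first is also sensible, because it maximises the genes attempted.

The difficulty lies in which contigs get a second chance. Monomorphic assays usually have excellent call rates, since every fish falls into one clean cluster, whereas failed assays have poor ones. If roughly a third of the first array goes unmapped, you would have about 250 contigs of each kind. Your ranking could then fill all 192 places from the monomorphic group.

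That group is probably the weaker investment. A variant absent from 100 fish of the discovery population is probably false or very rare. Two supporting reads can arise from shared sequence errors, misassembly or related transcripts collapsed together, and those causes often affect the contig's other candidates too. Cluster review will not necessarily flag this, because an assay recognising just one paralogue looks cleanly monomorphic.

Outright failure more often reflects something local. Oligos designed from spliced sequence may straddle an intron or cover an unnoticed neighbouring variant. That says little against the contig itself, and a SNP elsewhere gets a largely fresh chance. Some will fail again because of repeats or short exons, but a good first-round call rate offers limited protection either, since the replacement uses different oligos.

I would keep the first round and make two changes to the second. Give priority to contigs whose assays failed, and choose their replacement SNPs away from the failed site, checking against your scaffolds for an uninterrupted oligo footprint before ranking by design score. I am very sure the present ranking favours monomorphic contigs, and moderately confident that it risks placing fewer genes for the same money.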